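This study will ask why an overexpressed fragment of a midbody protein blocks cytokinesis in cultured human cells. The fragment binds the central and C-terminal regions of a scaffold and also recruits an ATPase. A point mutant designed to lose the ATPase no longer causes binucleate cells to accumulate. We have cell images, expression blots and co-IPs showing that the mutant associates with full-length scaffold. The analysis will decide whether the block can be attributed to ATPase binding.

Because either scaffold contact might sustain a pull-down alone, the existing co-IPs will not count as evidence of selectivity. We will compare the wild-type and mutant fragments used for imaging against intact scaffold and scaffolds lacking each binding region in turn, with matched inputs. A deletion will be informative only if wild type binds it.

We will attribute the block to ATPase binding only if the mutant loses the ATPase and retains each scaffold contact individually. If a scaffold contact also disappears, we will report that either or both lost interactions may be required.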